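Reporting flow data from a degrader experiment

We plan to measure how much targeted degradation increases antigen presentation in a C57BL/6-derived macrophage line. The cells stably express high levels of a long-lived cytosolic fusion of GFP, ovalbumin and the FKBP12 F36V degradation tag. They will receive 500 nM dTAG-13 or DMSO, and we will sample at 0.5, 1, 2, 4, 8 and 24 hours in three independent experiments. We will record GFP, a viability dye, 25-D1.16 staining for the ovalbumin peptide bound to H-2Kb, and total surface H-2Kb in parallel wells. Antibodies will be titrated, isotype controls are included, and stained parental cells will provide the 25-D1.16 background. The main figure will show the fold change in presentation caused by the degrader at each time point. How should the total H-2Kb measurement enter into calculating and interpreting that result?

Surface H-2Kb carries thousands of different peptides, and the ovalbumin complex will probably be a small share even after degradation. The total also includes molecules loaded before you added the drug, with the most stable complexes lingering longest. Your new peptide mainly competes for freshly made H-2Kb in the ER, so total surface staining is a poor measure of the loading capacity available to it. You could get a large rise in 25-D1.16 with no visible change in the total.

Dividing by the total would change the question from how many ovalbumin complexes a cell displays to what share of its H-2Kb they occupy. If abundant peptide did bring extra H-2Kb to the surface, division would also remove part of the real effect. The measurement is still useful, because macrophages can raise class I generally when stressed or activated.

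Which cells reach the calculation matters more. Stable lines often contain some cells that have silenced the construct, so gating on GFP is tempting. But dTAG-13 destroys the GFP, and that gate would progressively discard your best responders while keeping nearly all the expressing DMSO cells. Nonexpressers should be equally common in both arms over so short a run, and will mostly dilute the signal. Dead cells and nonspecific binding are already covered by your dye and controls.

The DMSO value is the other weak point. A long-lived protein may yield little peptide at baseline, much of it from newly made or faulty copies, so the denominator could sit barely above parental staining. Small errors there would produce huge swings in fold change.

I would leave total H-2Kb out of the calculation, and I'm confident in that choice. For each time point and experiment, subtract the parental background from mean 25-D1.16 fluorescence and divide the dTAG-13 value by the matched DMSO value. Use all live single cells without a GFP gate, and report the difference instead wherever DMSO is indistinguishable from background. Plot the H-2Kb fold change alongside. What would a rise in that panel mean? Activation could cause one, but so could the very process you are measuring. Class I molecules depend on good peptides for export and stability, and you are releasing a burst of a strong binder from a large store of protein. If peptide supply is limiting in these cells, that could add H-2Kb to the surface. The total therefore cannot serve as your negative control, and an increase would not by itself count against a specific effect.

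You need comparisons that the ovalbumin peptide cannot influence. Add an H-2Db stain, since that allotype does not present it, and measure both allotypes in parental cells given dTAG-13 or DMSO. If H-2Kb rises only in the cells with degradable antigen while H-2Db stays level, read that as support for extra peptide loading and report the full 25-D1.16 fold change. If the parental cells respond too, the drug is affecting class I independently of your antigen. A flat total would simply mean that the extra complexes made no detectable difference to the pool.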